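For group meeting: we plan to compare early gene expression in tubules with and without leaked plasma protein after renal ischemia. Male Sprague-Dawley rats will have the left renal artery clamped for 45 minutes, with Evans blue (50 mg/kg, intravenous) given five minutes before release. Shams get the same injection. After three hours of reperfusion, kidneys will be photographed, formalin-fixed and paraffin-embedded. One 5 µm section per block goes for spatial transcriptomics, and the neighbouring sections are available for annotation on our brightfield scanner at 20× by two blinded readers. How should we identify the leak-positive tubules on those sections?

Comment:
Our first instinct is to have the readers circle blue tubules, since the injured kidneys will probably look blue in the photographs. But that colour comes through millimetres of tissue, and we will be looking through five microns. Evans blue is also bound noncovalently, so some can leave during fixation, alcohols and rehydration. Sensitive detection in sections usually relies on its red fluorescence, which our scanner cannot see. We could find a few tinted casts and call many leaky tubules negative, with both readers in perfect agreement.

Could our generous dose save us? Fifty milligrams per kilogram puts roughly millimolar dye into plasma at first, but even that gives only modest colour across so thin a section, before dilution and washout. It also exceeds albumin on a molar basis, so some tubular dye could have arrived unbound. We would do better to detect the protein itself, which formalin crosslinks in place and a chromogenic antibody stain can amplify.

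We might worry that healthy proximal tubules take up albumin anyway. They do, but mainly into small apical granules, and the shams will show us that baseline. Filled lumens and diffusely stained cytoplasm should look quite different. As for transferring labels between sections, a tubule is around ten times wider than our section is thick, so most profiles will continue into the immediate neighbour, with glomeruli and vessels as landmarks. Neither concern changes the approach.

So we will stain the immediately adjacent section for rat albumin with DAB and light haematoxylin, and have both readers mark tubules with luminal or diffuse cytoplasmic staining beyond the sham pattern. Evans blue will serve only for the gross photographs. Before committing any transcriptomics slides, we will try the stain on one ischemic and one sham block, including a no-primary control because casts and necrotic cells can bind reagents nonspecifically. We are fairly confident this will give us a usable map where the dye alone would probably fail.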